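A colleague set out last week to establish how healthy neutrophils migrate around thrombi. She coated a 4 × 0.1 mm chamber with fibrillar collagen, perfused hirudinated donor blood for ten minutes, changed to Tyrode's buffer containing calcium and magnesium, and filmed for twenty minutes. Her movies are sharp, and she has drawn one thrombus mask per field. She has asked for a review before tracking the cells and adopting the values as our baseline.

These movies can serve as a washout control, but the baseline needs a new run. Replacing blood with buffer slows normal neutrophils and takes away their tendency to crawl upstream, and calcium and magnesium do not prevent this. Her healthy donors could therefore appear to have defective chemotaxis.

She should put 1 µM DiOC6 and 2 µg/mL Hoechst into fresh blood and perfuse it for the full thirty minutes, filming the last twenty. At a shear rate of 100 s⁻¹, multiplying shear by width and height squared and dividing by six gives 40 µL/min. She will need 1.2 mL plus dead volume.

The thrombi will now grow during filming, so her single mask must become a series. After setting rolling cells aside, she should look for an upstream bias and compare each donor's cell-to-edge distances with as many randomly positioned tracks of equal length and speed.

The evidence on washout is sparse and involves a faster rinse. Paired channels from one donation would show how much slowing her own buffer change causes.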